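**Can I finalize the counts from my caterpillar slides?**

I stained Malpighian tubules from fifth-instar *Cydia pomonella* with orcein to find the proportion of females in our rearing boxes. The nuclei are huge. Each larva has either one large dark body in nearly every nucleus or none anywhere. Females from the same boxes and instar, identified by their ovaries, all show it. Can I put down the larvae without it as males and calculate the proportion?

**Best answer**

A hasty verdict that these larvae are too old to score would turn perfectly good males into unknowns. Your reading is sound.

The worry about age comes from species in which the W chromatin body fails to keep pace with the growing nucleus. In *Lobesia botrana*, for instance, females show it clearly in the third instar, but it may be minute or missing by the fifth. A clean negative from such a larva could be either sex, so you would need younger animals or a look at the gonads.

You have codling moth, however, where the body stays large and single even at high ploidy. Your females with identified ovaries confirm that this holds in your own colony at the stage you sampled, which is the check that matters.

Provided you have examined many well-stained nuclei per larva, score those with the body as female and those without as male. Divide the number of females by the number of larvae examined. You have no reason to repeat the work on a younger batch.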